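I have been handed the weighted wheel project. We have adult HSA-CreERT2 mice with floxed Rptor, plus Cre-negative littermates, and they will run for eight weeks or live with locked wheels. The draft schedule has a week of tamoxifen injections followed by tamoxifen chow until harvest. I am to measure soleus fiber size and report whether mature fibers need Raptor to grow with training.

The chow has to go. It would silence the intact alleles that satellite cells bring into fibers, but running activates those cells, and their progeny switch on skeletal actin as they differentiate. I could be deleting Rptor in them, probably before they fuse. Poor fusion could remove much of the growth, and I would blame the mature fibers.

I will inject on days −18 through −14, unlock the wheels on day 0, and give nothing further. Locked-wheel mice will show whether deletion worked.

Then I will measure what comes back, using in situ hybridization alongside fiber area. The unrecombined share of myonuclei should be about 1 − e × N0/N1, with e the starting deletion efficiency and N0 and N1 the nuclei per fiber in resting and trained mice. If plenty of transcript returns, normal growth settles nothing. Any chow group must be separate and described as deleting in fibers plus progenitors.

The evidence is indirect and labs disagree, so I will test sorted myogenic cells, differentiating ones included, for recombination around day 5.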